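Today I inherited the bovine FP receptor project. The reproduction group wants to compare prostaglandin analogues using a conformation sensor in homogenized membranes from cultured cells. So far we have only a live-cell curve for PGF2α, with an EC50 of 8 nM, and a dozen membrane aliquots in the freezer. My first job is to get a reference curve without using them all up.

Reusing the live-cell dilutions could waste aliquots on curves that never level off. FP is a prostanoid receptor, and that family often loses affinity in broken cells. Having no amplification and keeping the buffer constant would not spare me, because binding itself changes. My working guess should be 10 to 30 times higher, around 80 to 240 nM.

I will spend one aliquot on 80 nM followed by a saturating dose. Calling the ratio of those responses f, I can estimate EC50 as 80 nM × (1 − f)/f if the Hill slope is one. A ratio near 0.9 would suggest no change, whereas 0.5 would suggest tenfold.

Next I will run eight half-log steps from 2.4 nM to 8 µM, adjusted for that estimate and for solubility. I will inspect raw signals and confirm a plateau before normalizing.

Bovine FP and homogenization are both extrapolations, and not every laboratory sees this effect. I will check it with live cells on the same day and record both values with their preparations.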